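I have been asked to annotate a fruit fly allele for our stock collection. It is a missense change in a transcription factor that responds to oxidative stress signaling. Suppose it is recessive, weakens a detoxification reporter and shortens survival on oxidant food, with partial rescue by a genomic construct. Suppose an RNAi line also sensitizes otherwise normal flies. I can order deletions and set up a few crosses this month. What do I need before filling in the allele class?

I should cross the RNAi into the homozygous missense background before assigning a class. I need mutant and wild-type flies, each with the hairpin or a matched control, and separate measurements of reporter activity and survival.

There are two candidate explanations. The factor may simply work poorly, which is the better initial bet for a recessive allele, or it may actively keep its targets low. The evidence on my list fits either. The worm variant ATF-7 P58S has the same genetic profile and is a gain of function. For this fly factor, the extra cross is a cheap precaution.

A reporter that recovers after knockdown would implicate the mutant protein, even with incomplete recovery of survival. With no change, I must confirm depletion.

I will also order two independent nulls, compare them with the missense homozygote and missense/null flies, and measure targets on plain and oxidant food. Plain food alone could hide a failure of induction. The class stays blank until I have both the knockdown and the null comparison.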